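When is it safe to discard a vaccine candidate? In mice given a tumour self-antigen in a viral vector, killer T cells against that antigen can keep increasing for weeks after the antiviral peak, possibly because they start out rare. Screening at that peak can eliminate a useful candidate. Any timetable built around a brisk response risks missing a slower one.

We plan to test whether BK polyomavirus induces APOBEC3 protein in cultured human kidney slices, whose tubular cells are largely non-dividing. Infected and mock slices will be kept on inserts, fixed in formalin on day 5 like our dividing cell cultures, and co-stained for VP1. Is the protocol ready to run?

Its only endpoint comes from a fast system, so a delayed response would be logged as none. Day 5 corresponds to the antiviral peak, and APOBEC3 to the late T cells. We might wrongly conclude that kidney cannot induce it.

Intact urothelium gives grounds for concern. There, APOBEC3 accompanies late cytopathic change, chiefly in virus-negative cells beside those being extruded. It calls for fixation at about day 21, since even day 14 tissue can be nearly negative despite abundant large T antigen and VP1. A similar delay in kidney is only a suspicion, and slices need a schedule of their own.

1. Pilot infected and mock slices at day 5 and then weekly, for as long as mocks stay healthy.
2. Record viral proteins, nuclear inclusions and cell loss at each harvest.
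3. Score APOBEC3 separately in infected cells and their neighbours, alongside a positive staining control.
4. Set the routine date from this pilot, treating negatives without late-stage damage as inconclusive.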